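A microscopist would naturally assume that every inhibitory synapse contains visible gephyrin, the scaffold protein used to mark them. In the cortex, however, some have none detectable, particularly small terminals and those on cell bodies. Counts that insist on the marker come out low and overrepresent large terminals.

A biochemist might equally expect every coat protein of an algal fat droplet to be concentrated in isolated droplets. With crude material, even a major one can seem no more concentrated than in control fractions, possibly through contamination in both directions.

Each has turned a usual characteristic into an entry requirement, and the accepted cases then make it look universal.

**Worked case**

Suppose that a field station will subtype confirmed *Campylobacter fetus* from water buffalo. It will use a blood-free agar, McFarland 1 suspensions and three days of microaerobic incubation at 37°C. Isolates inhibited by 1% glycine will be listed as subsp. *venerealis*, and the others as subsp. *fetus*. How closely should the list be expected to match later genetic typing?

The station is also making a customary trait compulsory, which concentrates errors among members that lack it. Glycine sensitivity takes the place of gephyrin or enrichment, and tolerant *venerealis* strains are the cases at risk. Disagreements will therefore probably lie mostly in the *fetus* column, while the accepted *venerealis* will look reassuringly uniform. For these isolates on this agar, that remains a suspicion, and the analogies cannot supply an error rate.

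On conventional medium, *venerealis* and its biovar intermedius can withstand 1.1% glycine. Growth at 1% thus leaves the subspecies undetermined, and a call of *fetus* needs growth above 1.1%. The station should pour a trial series of 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, and run genetically typed strains of all three kinds on both its own agar and blood agar. All should grow without glycine, and only *fetus* above 1.1%. If that holds, it can apply the higher cutoff presumptively, referring borderline isolates and suspected *venerealis* for genetic testing.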